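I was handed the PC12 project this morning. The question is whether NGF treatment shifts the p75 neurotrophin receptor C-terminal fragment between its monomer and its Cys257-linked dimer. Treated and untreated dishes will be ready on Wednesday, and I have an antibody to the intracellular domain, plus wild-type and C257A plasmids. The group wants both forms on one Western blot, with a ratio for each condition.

Above all, I need to make sample buffer with 1% β-mercaptoethanol, roughly 140 mM, for both conditions. My instinct was to leave reductant out to save the disulfide, but this fragment can then smear and show hardly any monomer, probably through aggregation. I would be dividing by a number that is too small, with no idea by how much. The transmembrane link should survive 1%, whereas our 5% stock buffer may break it. I won't use equimolar DTT, since even 20 mM can reduce purified dimers.

On Wednesday I will lyse on ice with protease inhibitors and 10 mM iodoacetamide. That limits new disulfides in the tube, though it is no guarantee against smearing. Because reduction is only partial, all samples get the same heating and the same wait before loading. With our antibody, I expect monomer at about 25–30 kDa and dimer at about 50 kDa.

The recipe comes from a single lab without a reported titration, and aggregation is only a likely explanation. So I will first split one lysate into 0%, 1% and 5%, skipping lanes between them because reductant spreads sideways. At 1% I want less smear, a distinct monomer and a surviving dimer. Losing the dimer means going lower, while lingering smear means going a little higher.

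To establish the upper band's identity, I will check that full reduction collapses it and that C257A lacks it, transfecting cells without their own p75 for that control. If the dimer is weak, there may simply be little fragment. A spare dish given 10 µM compound E for 16 hours will accumulate dimers as a positive control, but blocking γ-secretase alters the biology, so it stays out of the NGF comparison. Noncovalent oligomers would need separate cross-linking, such as BS3 on intact cells.

My write-up will state the exact reductant concentration and present the ratios as relative comparisons, since they aren't the true proportions in cells.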